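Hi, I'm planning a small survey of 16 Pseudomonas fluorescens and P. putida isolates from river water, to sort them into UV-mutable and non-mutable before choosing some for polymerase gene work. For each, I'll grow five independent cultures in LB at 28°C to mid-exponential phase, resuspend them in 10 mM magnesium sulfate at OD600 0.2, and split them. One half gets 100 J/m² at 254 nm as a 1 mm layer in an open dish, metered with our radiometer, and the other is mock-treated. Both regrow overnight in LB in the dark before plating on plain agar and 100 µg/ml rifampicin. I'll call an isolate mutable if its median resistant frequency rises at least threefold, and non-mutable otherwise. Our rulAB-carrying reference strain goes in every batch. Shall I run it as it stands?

Let us check that the light reaches the cells. Magnesium sulfate is transparent at 254 nm, and a 1 mm layer at OD 0.2 should shade itself only modestly. Dark regrowth prevents photoreactivation and lets resistance be expressed, while the median of five cultures tames spontaneous jackpots.

Then we need enough survivors to carry mutations. Assuming 10⁸ cells per ml and 5 ml per dish, we irradiate 5 × 10⁸ cells. If a mutable isolate yields one resistant mutant per million survivors, 10% survival gives us 50 independent mutants, and 0.1% gives us 0.5. In the latter case most cultures contain no induced mutant, and the median can look like the mock. Overnight growth restores the cell count and hides that bottleneck, but cannot restore missing mutants. Transferring only part of the suspension makes it worse.

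On those assumptions we need about 1% survival to expect five mutants per culture. Does anything assure us of that? Exponentially growing pseudomonads are often quite UV-sensitive, and 100 J/m² could kill well beyond 99% in some isolates. The radiometer tells us only the dose, and the reference strain may be unusually tolerant because of rulAB, so it could pass while a sensitive, mutable isolate is misclassified. Simply lowering the dose for everyone risks inducing too little in the tolerant ones.

So we should not run it as it stands. We first spot dilutions of every isolate after 0, 10, 25, 50 and 100 J/m², then run the survey at doses giving roughly 10% survival. In the survey we count survivors before regrowth, and treat a negative from fewer than about 10⁷ transferred survivors as unresolved. I cannot say that 100 J/m² will overkill your isolates, but I am confident that without survival figures we could not trust the non-mutable calls.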